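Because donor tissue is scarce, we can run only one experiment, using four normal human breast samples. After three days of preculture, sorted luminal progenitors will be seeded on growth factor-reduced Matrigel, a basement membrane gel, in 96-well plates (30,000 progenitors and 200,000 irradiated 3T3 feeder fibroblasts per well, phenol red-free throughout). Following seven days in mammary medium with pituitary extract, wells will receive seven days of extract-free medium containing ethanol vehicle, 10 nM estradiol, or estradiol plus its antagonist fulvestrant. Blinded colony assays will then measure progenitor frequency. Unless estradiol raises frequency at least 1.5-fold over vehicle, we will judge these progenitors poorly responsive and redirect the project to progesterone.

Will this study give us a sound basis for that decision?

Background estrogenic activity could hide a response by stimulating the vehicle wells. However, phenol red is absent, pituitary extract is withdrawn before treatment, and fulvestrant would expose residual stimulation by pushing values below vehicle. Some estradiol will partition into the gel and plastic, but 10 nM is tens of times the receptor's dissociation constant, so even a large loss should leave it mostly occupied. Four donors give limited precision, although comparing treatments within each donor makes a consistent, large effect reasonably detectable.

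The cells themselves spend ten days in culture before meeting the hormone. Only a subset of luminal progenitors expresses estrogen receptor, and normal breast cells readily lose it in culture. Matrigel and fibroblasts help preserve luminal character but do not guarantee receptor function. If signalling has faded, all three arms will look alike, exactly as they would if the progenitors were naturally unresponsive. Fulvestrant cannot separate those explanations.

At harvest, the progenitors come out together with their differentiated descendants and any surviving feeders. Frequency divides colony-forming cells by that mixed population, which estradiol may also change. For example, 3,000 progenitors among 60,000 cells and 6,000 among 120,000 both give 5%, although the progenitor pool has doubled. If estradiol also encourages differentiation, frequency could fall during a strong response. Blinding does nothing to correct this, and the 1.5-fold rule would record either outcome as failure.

Those feeders also raise a question about the baseline: what are they doing to the vehicle wells? There are nearly seven per progenitor, and irradiation stops division without stopping secretion. They are included precisely because they support progenitors, and that support continues after the extract is withdrawn. If it already pushes frequency towards its ceiling, estradiol has little left to add, and fulvestrant would not reveal support that bypasses the receptor. Fibroblasts could equally relay the hormone's signal, so argument alone cannot settle the direction. Results vary between laboratories, and masking remains a suspicion to test in these cells.

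As designed, a negative result would not justify moving to progesterone. Split each donor's cells and run all three treatments with and without feeders, at the same high progenitor density, ideally 50,000 per well. Record total colony-forming cells alongside frequency, and check signalling with several estrogen targets rather than progesterone receptor alone. Redirect the project only if viable, signalling cultures show little gain under both conditions.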